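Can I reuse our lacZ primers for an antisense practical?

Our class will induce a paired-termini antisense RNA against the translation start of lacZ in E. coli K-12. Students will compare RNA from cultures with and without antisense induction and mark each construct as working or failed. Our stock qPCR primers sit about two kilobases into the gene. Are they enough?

Best answer: I wouldn't bet the practical on them. In Staphylococcus epidermidis, such antisense can almost abolish binding-site signal while downstream readings hold steady, and I suspect E. coli could catch you out too.

Add a main pair with one primer inside the targeted sequence and one beyond, which avoids amplifying the construct. Not every lab gets the same result, so try both pairs, including on induced and uninduced RNA pooled equally before reverse transcription. A pool far below the linear average signals interference. If that happens, or neither pair shows a drop, score constructs by beta-galactosidase activity.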